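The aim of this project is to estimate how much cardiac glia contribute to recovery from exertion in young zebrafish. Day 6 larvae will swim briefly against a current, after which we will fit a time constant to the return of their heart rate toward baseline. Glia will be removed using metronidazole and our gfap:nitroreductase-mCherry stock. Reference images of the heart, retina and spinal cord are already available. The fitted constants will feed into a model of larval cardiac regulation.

Reporter loss in this stock reflects where the drug is delivered as well as where the transgene is expressed. Caudal vein injection can lower cardiac signal without measurably lowering retinal signal. We will therefore use that route, since bath exposure could damage central glia, impair swimming and bias every recovery constant.

Neither dilution nor neural permeability rules out this design. The heart lies directly downstream of the injection, and the amount reaching neural cells may stay below that needed for killing.

Larvae carrying an additional nuclear reporter will receive drug or matched vehicle within days 3 to 5, at the minimum effective dose and frequency found in a pilot. Day 6 depletion will be defined per organ as 1 − treated mean / vehicle mean after background subtraction. Retinal depletion will trigger dose reduction.

As existing support is narrow, we will inspect brain and spinal cord and use 16 × (standard deviation / smallest important difference)² larvae per group. Constants will enter the model only if the retinal confidence interval excludes unacceptable loss and controlled laser ablation gives a consistent result.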